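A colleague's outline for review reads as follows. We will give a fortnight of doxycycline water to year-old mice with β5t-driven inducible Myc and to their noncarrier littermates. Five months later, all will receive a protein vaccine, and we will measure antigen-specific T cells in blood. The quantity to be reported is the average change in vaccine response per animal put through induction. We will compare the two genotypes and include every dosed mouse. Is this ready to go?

Yes, the comparison by genotype is the right one.

This model does call for different grouping when the question is what a regrown thymus does. Only about a third of induced aging carriers regain a large thymus, and reporter labeling looks similar in those that don't. A study of regrowth therefore needs at least threefold extra induction relative to the responders required, with sorting by calibrated ultrasound before challenge.

Your outline asks for the average effect per animal induced. Mice whose thymi stay small are part of that average. Removing them would answer a different question and could overstate what induction delivers. You need no scan to decide who belongs in which group.

Proceed in this order:

1. Genotype the mice and enroll carriers and noncarriers before dosing, with sexes and litters balanced.
2. Base the sample size on the smallest average difference that would matter to you. Allow for a wide spread among carriers, since they will include both large and small thymi.
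3. Give both genotypes the same water, containing 2 mg/ml doxycycline and 5% (w/v) sucrose, for the two weeks. This keeps drug and sugar exposure from being built into the comparison.
4. Wait the planned five months, recording any deaths or removals by group.
5. Vaccinate and bleed both groups on the same schedule, and have the samples counted by someone who does not know the genotypes.
6. Subtract the mean response of treated littermates from the mean response of all induced carriers, and give a confidence interval. Plot the individual values too.
7. Describe the result as the effect of induction, and retain any carrier later found to have a small thymus.

I approve the plan with its two groups and every induced carrier included.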